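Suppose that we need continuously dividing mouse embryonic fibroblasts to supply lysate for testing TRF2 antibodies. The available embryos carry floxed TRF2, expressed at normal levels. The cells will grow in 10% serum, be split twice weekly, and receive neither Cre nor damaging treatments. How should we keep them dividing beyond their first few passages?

One might fear that the loxP sites impair TRF2, but its expression is normal.

The usual solution inhibits a growth brake without removing it, and such inhibition can fail under strong drive. Repressed T7 promoters in bacteria, for example, leak more as polymerase rises, possibly through brief access after replication. Similarly, fibroblasts immortalized with SV40 large T are not p53-null: sustained telomere uncapping induces p53 targets and stops growth, probably in part through remaining p53 activity.

That breakthrough occurs under severe, persistent damage, which your cells will not face. Without Cre, TRF2 stays in place and the telomeres remain capped. Large T is sufficient for ordinary immortalization, so introduce it at an early passage, select the expressing cells, expand them and freeze stocks as usual.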